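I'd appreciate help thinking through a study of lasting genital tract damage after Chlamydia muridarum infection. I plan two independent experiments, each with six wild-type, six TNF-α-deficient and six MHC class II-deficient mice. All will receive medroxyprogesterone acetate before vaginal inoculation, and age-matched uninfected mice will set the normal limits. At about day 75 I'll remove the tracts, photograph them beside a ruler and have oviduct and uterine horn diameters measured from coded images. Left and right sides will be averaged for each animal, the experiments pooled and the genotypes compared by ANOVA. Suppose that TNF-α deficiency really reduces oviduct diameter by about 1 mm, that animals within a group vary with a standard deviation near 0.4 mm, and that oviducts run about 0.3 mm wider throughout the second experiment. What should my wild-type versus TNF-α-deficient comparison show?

Let's start with whether pooling could manufacture a genotype difference. For that, we would need genotypes unevenly spread across the runs, or an effect that differs between them. Here each run supplies six mice of each genotype, and the second adds 0.3 mm to everyone. The shift therefore cancels when we subtract the group means, leaving about 1 mm in each experiment.

Could the shift instead hide the effect by adding noise? It puts each run 0.15 mm either side of the overall mean, raising our standard deviation from 0.40 to about 0.43 mm. Averaging left and right leaves twelve independent values per genotype, so the standard error of the difference is about 0.17 mm. Our effect is nearly six times that, and the scatter would have to roughly double before detection became doubtful.

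We should therefore see TNF-α-deficient oviducts about 1 mm narrower than wild-type ones, with a 95% confidence interval of roughly 0.65 to 1.35 mm and a p value typically below 0.001, even after correcting for three pairwise comparisons. Each experiment will very likely show the difference on its own. Including experiment as a blocking factor recovers a little precision, but the pooled comparison is sound.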